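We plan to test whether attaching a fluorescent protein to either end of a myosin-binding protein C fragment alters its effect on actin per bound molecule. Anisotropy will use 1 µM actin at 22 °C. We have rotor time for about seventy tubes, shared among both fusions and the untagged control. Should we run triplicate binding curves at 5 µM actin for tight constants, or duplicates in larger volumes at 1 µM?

The first option buys precision in conditions other than those you care about. You would then have to export the fitted constants, and since they are only apparent constants, they may be wrong at their destination. Replication narrows the scatter around such an error without revealing it.

With fragments of this protein, a prediction from 5 µM actin can be about twice the real occupancy at 1 µM, yet be accurate for a related construct. Support for this is limited and the cause is unidentified, so I can't tell you whether a fusion will be affected. If one is, its effect per molecule will appear halved, and you could reject a usable tag. If the control is affected instead, a tag that really weakens the effect could pass as harmless.

Take the second option, so that every construct's occupancy is measured in the conditions of the functional assay. Use 200 µl at 1 µM, which contains the same actin as 40 µl at 5 µM, and reproduce the anisotropy sample's label, phalloidin and buffer at 22 °C. Spread the points over the whole titration for all three proteins, since agreement for one would not vouch for the others. Correct for ligand depletion as usual, but don't expect that to make the first option safe, because it addresses an error in the opposite direction. Compare the fusions with the control at equal measured occupancy.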